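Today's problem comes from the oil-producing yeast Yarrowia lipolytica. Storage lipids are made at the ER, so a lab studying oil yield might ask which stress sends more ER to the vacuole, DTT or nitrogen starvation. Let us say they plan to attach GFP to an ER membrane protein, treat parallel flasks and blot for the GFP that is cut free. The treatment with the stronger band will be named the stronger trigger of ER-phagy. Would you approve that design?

I would ask them to add imaging. Think about what makes that band. The ER has to reach the vacuole, and then proteases have to cut the reporter. A faint band cannot tell you which step fell short.

In Saccharomyces cerevisiae, 8 mM DTT blocks vacuolar protease activity. In Schizosaccharomyces pombe, 10 mM DTT can give less cleavage than starvation and yet more autophagosomes carrying membrane. That reversal is known only in that species at that dose, and it stands on one comparison whose strains and timing were not matched. For Yarrowia, you should regard a cleavage ranking as unverified.

Here is what to do. First, give the wild-type reporter strain a red vacuolar marker, such as its own Cpy1 fused to mCherry. Second, split each starting culture between the treatments, keeping an untreated sample as a baseline. Third, sample both arms together, with 12 and 24 hours as starting points. Image part of each sample and blot the rest, so that both measurements describe the same population. This pairing matters most.

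Fourth, keep the microscope settings fixed, subtract background and calculate how much of each cell's GFP lies in its vacuoles. On the blot, calculate free GFP over total GFP. Fifth, put the numbers side by side. If DTT gives equal or greater vacuolar signal but less cleavage, that points to impaired proteolysis. If both numbers are lower, you report lower delivery.

You might be tempted to count autophagosomes instead. Reserve that for measuring capture by macroautophagy in fission yeast. In Saccharomyces, DTT sends ER whorls directly into the vacuole without the core autophagy machinery, so such counts underestimate the response. Looking inside the vacuole catches cargo arriving by either route.

So approve the Yarrowia experiment with paired images and blots, and have the lab try ranking the two stresses by vacuolar delivery first.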